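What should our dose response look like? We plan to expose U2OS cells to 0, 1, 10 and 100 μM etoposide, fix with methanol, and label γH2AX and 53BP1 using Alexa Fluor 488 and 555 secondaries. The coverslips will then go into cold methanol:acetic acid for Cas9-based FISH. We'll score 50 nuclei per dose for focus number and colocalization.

You have a harsh step between creating a signal and reading it, which makes a pessimistic forecast feel safe. Such forecasts often undershoot, because the little that a detector needs may persist when much else is damaged. In tuberculosis sequencing, alkaline extraction would seem to rule out methods requiring double-stranded DNA, but cleaned extracts can perform well. Nobody knows why.

Your microscope needs only fluorescent antibodies to remain where they bound. Assume that acid removes them, and you would predict a flattened curve and might needlessly drop your lowest dose.

That flattening does occur when acid precedes staining: γH2AX counts fall by about two-thirds after heavy damage and almost vanish after mild damage. With staining completed first, as yours is, the usual curve can survive without any crosslinker. Expect similar counts, possibly weaker contrast, and colocalization nearer 0.6 where methanol alone gives 0.8.

Results elsewhere are mixed, so include methanol-only partners at every dose and compare counts after both acid and FISH. Watch γH2AX at 1 μM most closely, since lingering 53BP1 foci can falsely reassure. Compare colocalization between doses only among identically processed coverslips.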